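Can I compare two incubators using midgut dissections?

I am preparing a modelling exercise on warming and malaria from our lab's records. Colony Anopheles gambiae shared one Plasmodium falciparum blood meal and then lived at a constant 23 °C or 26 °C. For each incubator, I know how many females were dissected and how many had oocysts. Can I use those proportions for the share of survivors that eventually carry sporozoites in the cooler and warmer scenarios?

Yes, you can. The thing to check in a warming comparison is how hot the warmer group actually was.

Final sporozoite prevalence equals O × C, where O is the proportion with oocysts and C is the chance that such a mosquito goes on to have positive glands. Above 28 °C, many established infections never reach the glands, and by a constant 30 °C midgut results can overstate infectiousness severalfold. There may also be losses near the cold limit, around 17 °C, although the evidence for that is weaker.

Your warmer incubator ran at 26 °C and your cooler one at 23 °C. Both lie in the moderate range, where C is nearly one for this parasite in laboratory Anopheles gambiae, so no correction is needed.

For each incubator, divide oocyst-positive females by females dissected and give a binomial interval. Use these as the two final prevalences. If your exercise follows mosquitoes over time, give the cooler group a longer incubation period and treat survival separately, as you normally would.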